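A monocytic suppressor cell from a mouse tumour often carries under 100 pA of proton current. Slight electrical leak then shifts the voltage at which that current seems to reverse, so demanding the textbook value would probably exclude many sound recordings.

Likewise, capturing one subunit of a membrane complex with an antibody may bring down a partner that cannot return the favour, possibly because its tag is buried. Insisting on both directions loses real members. Each rule demands something that good cases can lack.

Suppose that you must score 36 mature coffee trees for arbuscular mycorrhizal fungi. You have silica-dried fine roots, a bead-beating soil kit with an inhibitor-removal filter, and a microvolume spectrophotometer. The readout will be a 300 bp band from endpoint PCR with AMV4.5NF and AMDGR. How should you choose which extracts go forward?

Any selection made before the assay relies on a proxy, and a proxy modelled on ideal samples excludes working ones that look different. Here a purity ratio would act like the reversal voltage or the reciprocal capture. Coffee roots are rich in phenolics, and material that absorbs ultraviolet light need not inhibit polymerase once diluted, so a cut-off could cost you the whole set.

Kit extracts can amplify with A260/280 near 1.1 and A260/230 near 0.3, while CTAB extracts with slightly better ratios can fail. The evidence is limited, so let the method and a trial reaction decide.

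1. Grind about 250 mg of roots in liquid nitrogen and extract with the kit.
2. Dilute to a nominal 20 ng/µL, although the reading is probably inflated.
3. Amplify 2 µL in 25 µL for 35 cycles, annealing at 58 °C.
4. Accept a distinct band near 300 bp beside a blank no-template control, whatever the ratios.
5. Before replacing a failed extract, try more and less template, and spike a reaction with amplifiable DNA to test for inhibition.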